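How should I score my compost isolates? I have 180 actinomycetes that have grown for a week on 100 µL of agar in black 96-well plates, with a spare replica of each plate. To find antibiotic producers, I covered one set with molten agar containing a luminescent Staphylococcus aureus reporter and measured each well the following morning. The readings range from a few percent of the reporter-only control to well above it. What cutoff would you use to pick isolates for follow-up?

A plate reader sums the whole well, so a few survivors can conceal extensive killing. Hydrophobic antibiotics appear to spread poorly through agar, leaving a glowing ring at the wall. With uninhibited light at 1,000 to 100,000 times background, even 1% remaining keeps a producer looking lit. Relaxing the cutoff will not rescue it reliably, because nonproducers also dim reporters through competition.

Regrow your isolates from the replicas in triplicate, and add the reporter in broth this time.

1. Grow the reporter to an OD600 of 0.4, adjust to 5 × 10^7 CFU/mL, and dilute 1:100 in nutrient broth.
2. Add 100 µL per well. Include reporter-only wells, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer.
3. Incubate humidified at 30°C, and read at 24 and 48 hours.
4. Call hits only at or below the blank mean plus four blank standard deviations, checking that this separates your known strains.

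Broth may give roughly tenfold less light, but correct classification matters more than brightness. Confirm hits independently, and expect to miss weak producers.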